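On poly(vinyl alcohol) (PVA) hydrogel implants in the mouse abdominal cavity, a micrometre-thick coating of the zwitterionic polymer PMPC produces scar capsules several times thicker than no coating does, despite wetting perfectly. A nanometre-scale coating barely changes wetting, yet prevents encapsulation at 40 days, attracting only a few immune cells. Choosing by water contact angle therefore picks the worst implant.

PMPC, or poly(methacryloyloxyethyl phosphorylcholine), is grown from the surface as a brush of tethered chains. The thick brush is rougher, which may explain the harm, although thickness itself could be responsible. Why the short brush protects isn't established, and smoothness is no guarantee, since bare PVA is nearly as smooth and usually becomes encapsulated.

For PVA implants, keep the brush short by adding free initiator:

1. Immerse gels bearing bromine initiator groups in water containing 500 mM monomer, 50 mM 2-hydroxyethyl 2-bromoisobutyrate (the free initiator), 50 mM CuBr₂/tris(2-pyridylmethyl)amine (1:4) and 10 mM NaBr. This nominally gives ten repeat units, a workable length that isn't known to be optimal.
2. Bubble with argon for at least 30 minutes, irradiate at 365 nm for 20 hours, and wash thoroughly.
3. Confirm grafting chemically, for example by surface phosphorus, because contact angle won't reveal it.

Smooth PMPC coatings on polyacrylamide and alginate also stay largely free of scarring at this site, although the alginate fractures. Whether thickness matters on those gels isn't established. Nor is the outcome for other polymers, sites, species or longer periods, so check in those cases.

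The cheapest screen is to make bare, short-brush and thick-brush versions of your gel and measure their roughness by optical profilometry, hydrated, with the same lens and scan area. Roughness is only a warning sign, with no validated pass mark. If the thick brush is severalfold rougher than bare gel, test the short one first. If it is smooth, keep both as candidates for animal testing. If the short brush is itself much rougher, first try more free initiator.

Thick brushes remain right for other goals. Thick PMPC gives excellent wetting on gels that won't be implanted, and contact angle is the right test there. On polyacrylamide tissue adhesives, thick poly(acrylic acid) brushes bearing N-hydroxysuccinimide esters take roughly ten times more energy to peel from pig heart than thin ones. Their effect on scarring isn't established.

When the goal is less scarring, only implantation settles the choice. Compare your candidates with bare and initiator-only gels for about 40 days, measure capsule frequency and thickness, and keep only coatings that beat the bare gel.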